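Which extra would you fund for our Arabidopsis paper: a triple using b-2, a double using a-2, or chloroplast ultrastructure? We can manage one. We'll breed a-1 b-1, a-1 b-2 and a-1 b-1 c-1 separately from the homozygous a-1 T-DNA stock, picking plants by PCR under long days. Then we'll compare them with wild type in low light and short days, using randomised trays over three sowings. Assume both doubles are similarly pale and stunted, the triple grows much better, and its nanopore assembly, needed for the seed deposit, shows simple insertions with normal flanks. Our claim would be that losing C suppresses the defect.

Your two doubles look like independent confirmation, and for B they are, since two different alleles give the same defect. For A, though, everything descends from one stock. Homozygous means that its plants all carry the insertion your PCR detects, but they need not be identical otherwise. T-DNA stocks can harbour additional insertions, duplications and other rearrangements, some still segregating, so three separate pedigrees could inherit different things from parents that all genotype as a-1.

Suppose such a lesion causes pale, stunted growth, alone or together with loss of B. Both doubles could inherit it while the triple misses it, and you would see apparent suppression with no contribution from C. Picking plants under long days could hide that segregation if the defect emerges mainly in low light and short days. Randomised trays and three sowings deal with position and occasion, but would faithfully reproduce an inherited difference.

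The nanopore assembly argues strongly against a rearrangement at the triple's insertions producing its better growth. However, it describes the healthy line. A clean triple is what you would expect both if losing C rescues the defect and if that line simply escaped something the doubles carry.

A triple using b-2 has some appeal, because it would repeat the rescue in another pedigree. But it draws on the a-1 stock again and reuses c-1, so it neither establishes that losing A causes the defect nor independently confirms C. Ultrastructure would describe the pale chloroplasts without identifying the responsible mutation. Only a-2 takes you outside the stock on which every comparison rests.

I would fund the double using a-2 and grow it alongside the others in low light and short days. If it is similarly pale and stunted, a peculiarity of the a-1 stock becomes very unlikely, and you can argue for suppression, stating that it rests on one c allele. If it grows well, hold the claim, because the defect you thought you had suppressed may not come from losing A and B.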